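**Choosing a baseline for skin histology**

It is easy to underrate a set of fly neurons when silencing them barely lowers attraction to a pheromone. The control larvae usually carry a disabled version of the silencing protein, which can itself weaken attraction, possibly through indirect toxicity. Only larvae expressing neither version reveal the full deficit.

In any field, a sham that does part of the treatment's work makes the treatment look feeble.

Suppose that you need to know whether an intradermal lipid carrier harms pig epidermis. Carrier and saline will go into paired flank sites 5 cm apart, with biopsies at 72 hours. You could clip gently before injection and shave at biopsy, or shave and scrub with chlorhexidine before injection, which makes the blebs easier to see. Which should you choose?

The second option subjects the reference to a procedure that could mimic the outcome, and whatever both groups share gets discounted. Saline sites would stand where the control larvae do, with razor and scrub as the disabled protein. Carrier injury could be lost among existing ulcers and the carrier wrongly passed. Unlike the fly control, however, early shaving can simply be dropped.

Prefer clipping. In the horse, shaved and scrubbed skin can look healed after several days while remaining ulcerated and inflamed under the microscope. That doesn't establish the same injury in pigs, and the benefit of late shaving is untested, so build in a check:

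1. Clip all injection sites identically, and shave only immediately before biopsy.
2. Sample untouched skin and prepared, uninjected skin from every pig. They should match if preparation is harmless.
3. Score epidermis, superficial dermis and deep dermis separately on coded slides.
4. If controls are ulcerated and carrier sites are no worse, report epidermal safety as unresolved.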